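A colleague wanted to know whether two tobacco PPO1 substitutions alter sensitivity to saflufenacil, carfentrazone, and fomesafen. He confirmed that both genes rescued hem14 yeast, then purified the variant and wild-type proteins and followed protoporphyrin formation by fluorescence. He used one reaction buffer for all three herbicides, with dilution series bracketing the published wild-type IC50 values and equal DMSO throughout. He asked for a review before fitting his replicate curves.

The design is sound, and he should fit the curves as planned. A shared pH and modest doses become a problem when the readout is growth of intact yeast. There, the compound must reach an enzyme inside a cell, effective doses can be hundreds of times higher, and different herbicides can need different medium pH values. Some potent inhibitors fail to stop growth at all.

His measurements, however, come from purified protein. The yeast rescue only established that the genes function, and no cell stands between inhibitor and target in his reactions. One buffer suited to the enzyme is appropriate, as are concentrations around its IC50. Moving to pH 3 would risk inactivating the protein.

He should subtract the enzyme-free oxidation rate, express each initial rate as a fraction of that protein's DMSO control, and fit activity against log concentration. Where the curves span half inhibition, he can report variant IC50 divided by wild-type IC50, with a confidence interval. Fomesafen can be analyzed just like the other two.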